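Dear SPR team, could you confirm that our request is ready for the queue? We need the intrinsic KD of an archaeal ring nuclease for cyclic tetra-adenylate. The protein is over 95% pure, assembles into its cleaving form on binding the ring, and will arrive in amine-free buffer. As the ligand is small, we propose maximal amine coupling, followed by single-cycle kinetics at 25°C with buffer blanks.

Thank you for the details. One assumption concerns us, which is that everything left after blank subtraction belongs to the process you want. A blank removes only what it reproduces, and any other contribution inflates the answer. In food fermentations, for instance, subtracting a water control leaves acids from the food itself to be mistaken for microbial products.

Your buffer blanks will remove drift, but they cannot mimic ligand being cut and washed away. At maximal loading, your protomers will probably sit near enough to form active enzyme, and the fit will book product release as dissociation. You could publish an affinity that is tens of times too weak. Running cool does not necessarily prevent this, and you should not count on stacking to compensate.

Please amend the request to six surfaces, coupled from twofold dilutions between 1 µM and about 30 nM, and send a non-cleavable analogue too. We will inject each ligand in threefold steps from 0.1 to 200 nM, allowing 120 s per injection and 600 s for dissociation. We will then report the native KD from the sparse range where it no longer depends on loading, and tell you whether the analogue confirms it.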